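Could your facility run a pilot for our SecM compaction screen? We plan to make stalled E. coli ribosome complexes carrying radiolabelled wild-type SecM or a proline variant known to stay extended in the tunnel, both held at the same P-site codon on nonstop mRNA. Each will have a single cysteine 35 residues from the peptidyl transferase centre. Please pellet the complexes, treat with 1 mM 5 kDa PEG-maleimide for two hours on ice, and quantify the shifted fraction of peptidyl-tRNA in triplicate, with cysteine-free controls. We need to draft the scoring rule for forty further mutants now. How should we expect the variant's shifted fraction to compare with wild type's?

What does the shift measure? It reports whether bulky PEG-maleimide can reach the cysteine. A compact chain holds its cysteine deeper in the tunnel. So my first thought is that the extended variant should shift more. But that only works if the cysteine lies where accessibility still changes with depth.

Where does residue 35 sit? The tunnel is roughly 80 to 100 Å long and widens near its exit. An extended chain covers up to about 3.5 Å per residue, so 35 residues could span about 120 Å. The variant's cysteine should be exposed. Would compaction bury the wild-type one? SecM compaction is local, mainly in the C-terminal region. Even making ten residues fully helical would remove only about 20 Å. That still leaves the cysteine around the mouth, where 5 kDa PEG can probably reach it.

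Could a rate difference survive? Perhaps, but two hours at 1 mM is a generous exposure, even on ice. Both samples could approach the same plateau despite reacting at different speeds.

Could anything else separate them? The shared P-site codon removes a difference in chain length. Pelleting and scoring peptidyl-tRNA largely exclude released chains. The cysteine-free controls cover off-target labelling. None of these shows that position 35 senses compaction.

I therefore expect the variant and wild type to have similar, substantial shifted fractions, with any excess in the variant too small to score reliably. I am moderately confident, since the geometry is approximate. I would not adopt a rule that a wild-type shift means a compact chain. Add cysteines at about 27, 29 and 31 residues to the pilot for both constructs. Then score the forty mutants against those two references at whichever position separates them clearly beyond replicate scatter.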